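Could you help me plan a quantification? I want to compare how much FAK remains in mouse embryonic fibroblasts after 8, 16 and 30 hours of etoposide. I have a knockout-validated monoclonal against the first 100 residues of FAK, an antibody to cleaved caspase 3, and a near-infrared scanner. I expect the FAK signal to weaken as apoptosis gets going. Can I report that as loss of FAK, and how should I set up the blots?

A blot reports whichever proteins carry the antibody's epitope, and the Fak gene encodes two that share a C-terminus. Etoposide-treated fibroblasts make the shorter one, FRNK, from its own transcript, so C-terminal antibodies show a 40 kDa band that is easily mistaken for a fragment. Your antibody binds far upstream of residue 693, where FRNK begins, and cannot detect it. You can read your signal as FAK, with no need for extra knockout lines or transcript assays.

Prepare a vehicle control for each time point and use at least three independent cultures. Collect floating cells together with attached ones, so that you do not discard the dying population. Lyse in cold buffer with protease inhibitors, and run a dilution series to find the scanner's linear range for your samples. Load equal protein, measure the full-length band near 125 kDa, and divide by the lane's total-protein stain. Express each value relative to its matched vehicle control.

Show cleaved caspase 3 alongside as your apoptosis marker, and report any decrease as loss of full-length FAK.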